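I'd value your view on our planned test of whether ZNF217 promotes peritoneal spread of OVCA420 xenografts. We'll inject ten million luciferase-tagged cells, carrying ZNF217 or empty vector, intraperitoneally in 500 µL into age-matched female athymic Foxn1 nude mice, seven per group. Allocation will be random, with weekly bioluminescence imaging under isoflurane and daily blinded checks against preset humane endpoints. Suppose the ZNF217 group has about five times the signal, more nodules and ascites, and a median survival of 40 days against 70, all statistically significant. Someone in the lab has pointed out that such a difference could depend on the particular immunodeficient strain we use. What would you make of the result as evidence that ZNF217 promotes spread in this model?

Let's put the two groups side by side. We have the same parental line, dose, route and host, with ZNF217 as the intended difference. Then we have three outcomes pointing the same way: more light, more disease in the abdomen and shorter survival.

Now we add your colleague's point. Nude mice lack mature T cells but retain NK cells and macrophages, so the size of the effect could differ in a more deficient strain. But both groups face the same host, so strain cannot itself create the difference between them. Even if ZNF217 worked partly by helping cells survive innate immunity, that would still be a way of promoting spread in this model. A second strain would tell us how widely the finding applies, but we don't need one for the claim being made.

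Next, could the ZNF217 cells simply be brighter? They would need about five times the output per cell to explain the imaging, and we would see that in the earliest scans. Brightness also cannot produce nodules, ascites or a 30-day loss of survival. If anything, ascites tends to dampen the signal.

So we should take this as good evidence that ZNF217 overexpression promotes peritoneal spread and tumour burden of OVCA420 cells in nude mice, shortening median survival from 70 to 40 days. Because we inject directly into the cavity, spread here means colonisation and outgrowth, to which survival, attachment and proliferation may all contribute. The experiment can go ahead as planned.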